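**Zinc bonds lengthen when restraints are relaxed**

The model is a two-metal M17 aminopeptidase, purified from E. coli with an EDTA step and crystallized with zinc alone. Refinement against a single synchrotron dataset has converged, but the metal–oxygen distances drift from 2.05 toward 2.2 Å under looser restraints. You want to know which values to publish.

Zinc loses most of its anomalous signal at wavelengths just beyond 1.283 Å, while manganese keeps gaining. This matters because host manganese can outlast EDTA at both sites, and tight restraints hide its longer bonds. Before finalizing distances, measure one crystal at 0.98 and 1.305 Å and compare anomalous difference maps at equal resolution. Both metals show peaks at 0.98 Å, but the longer wavelength multiplies zinc's by about 0.2 and manganese's by about 1.6. Neighbouring metals also gain, so confirm manganese by its 5.90 keV fluorescence, then refine the element identified.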